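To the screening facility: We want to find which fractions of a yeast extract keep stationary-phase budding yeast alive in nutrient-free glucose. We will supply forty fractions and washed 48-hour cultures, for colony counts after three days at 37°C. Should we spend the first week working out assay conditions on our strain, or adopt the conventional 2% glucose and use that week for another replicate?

Reply: The second option would discard fractions for failing against a single heavy challenge. When a process has far more drive than it needs, you can hinder it considerably and see the same outcome. Protein delivery to yeast peroxisomes is an example. The carrier Pex7 is so plentiful that a transport mutant can look healthy until the carrier is made scarce.

In your assay the surplus is sugar. Killing is already maximal near 10 mM, and 2% is eleven times that, possibly enough to force a more catastrophic death. Useful fractions could score as empty, and another replicate would repeat the error.

Please use the week to set the dose, because equally lethal glucose concentrations can differ by about three logs in the rescue they allow. Concentrated proline, for instance, protects strongly only in low glucose. We would test 0, 2, 4, 6, 8, 10, 20 and 110 mM, confirm that the plateau isn't simply our plating limit, and choose the lowest dose that reaches it. We would then run every fraction at that dose and at 110 mM before labelling any inactive.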